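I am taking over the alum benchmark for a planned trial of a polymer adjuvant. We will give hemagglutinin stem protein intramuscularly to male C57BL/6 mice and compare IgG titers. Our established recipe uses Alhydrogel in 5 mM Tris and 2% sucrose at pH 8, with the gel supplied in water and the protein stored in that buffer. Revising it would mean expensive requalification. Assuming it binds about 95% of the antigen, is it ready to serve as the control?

I cannot approve it on binding, because the recipe has no NaCl. In female BALB/c mice, this protein on Alhydrogel gives lower titers and poorer protection without salt than with 140 mM NaCl, at the same pH and with over 90% adsorbed in each. Even about ten times a normally protective dose can be inadequate. I would expect the same direction in our C57BL/6 males, but want to see it in them before paying for requalification.

I will make the current recipe alongside one containing 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8. Each finished milliliter of the second needs 28 µl of 5 M NaCl, with water replacing that volume in the first. Concentrated Tris–sucrose will compensate for the water that comes in with the gel. Tris, pH and aluminum must match.

Next I will pellet a sample of each and calculate the bound fraction as one minus free protein over total protein. A value of 70–80% would not disqualify anything. Stem protein binds only that well in PBS and still outperforms the salt-free version on titers.

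Then I will immunize about eight mice per arm at a limiting antigen dose, since a saturated response could conceal a difference. If I need to locate that dose, 0.1, 1 and 10 µg make a sensible starting range. I will give 50 µg of adjuvant in 100 µl intramuscularly, repeat it three weeks later, and compare stem-specific IgG from bleeds taken on the same day.

The sera will decide what I do. If salt does not raise titers, I will keep the established buffer and save the expense. If it does, our recipe would hand the polymer an unearned advantage, and I will requalify the benchmark with 140 mM NaCl. If the result is too noisy to call, I will carry a salted alum arm into the polymer trial.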